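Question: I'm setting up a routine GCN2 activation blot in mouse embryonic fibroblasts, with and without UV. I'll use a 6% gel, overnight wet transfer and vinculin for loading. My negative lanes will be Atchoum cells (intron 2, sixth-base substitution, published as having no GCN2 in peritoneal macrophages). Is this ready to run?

Best answer: Look at what guarantees that your negative is negative: a modest impediment, borrowed from another setting. Those often lower output without stopping it, and a sensitive readout picks up the rest. Microbiologists meet this when they try to pause biofilms with preservative doses of azide. The cells stay active, possibly using metabolism that azide misses.

Your impediment is a weakened splice donor with all the coding exons intact, so some translatable message probably survives. You could easily mistake the resulting band for a bad antibody or a mixed culture.

Atchoum fibroblasts show GCN2 in both untreated and UV lanes. Nobody has established whether cell type or assay sensitivity explains the macrophage blank. Add validated exon 12 deletion fibroblasts before you start. Give half the dishes 50 mJ/cm², allow 30 minutes of recovery, and lyse straight into denaturing buffer. Run all six samples on each of two membranes, one for phosphorylated and one for total GCN2. Judge specificity by the deletion lanes, which should be empty on both.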